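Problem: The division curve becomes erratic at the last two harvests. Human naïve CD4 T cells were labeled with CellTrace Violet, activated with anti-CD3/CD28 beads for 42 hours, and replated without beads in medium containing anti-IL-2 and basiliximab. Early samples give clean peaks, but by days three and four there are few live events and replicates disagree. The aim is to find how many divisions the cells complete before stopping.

Likely cause: Cells deprived of IL-2 are dying just when you need them to define the plateau.

Remedy: Keep both blockers and add IL-2 alongside them. After removing the beads, wash twice, count a baseline, and replate with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2. Although this is roughly triple what the antibodies can neutralize, it supports survival with essentially no extension of division. Do not assume that holds without basiliximab.

Count live cells daily for four days. Divide the absolute count in each generation i by 2^i to obtain its cohort number, C_i. Mean division number is Σ(i × C_i)/ΣC_i, and its maximum is your estimate.

Confirming the fix: Run antibodies-only wells, plus plain-medium wells to show the effects of endogenous IL-2. Compared with antibodies alone, supplementation should raise late ΣC_i while leaving Myc decline and mean division number unchanged wherever counts allow comparison. Reduce the IL-2 if division rises. These doses come from one laboratory, so confirm the survival gain in a pilot.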